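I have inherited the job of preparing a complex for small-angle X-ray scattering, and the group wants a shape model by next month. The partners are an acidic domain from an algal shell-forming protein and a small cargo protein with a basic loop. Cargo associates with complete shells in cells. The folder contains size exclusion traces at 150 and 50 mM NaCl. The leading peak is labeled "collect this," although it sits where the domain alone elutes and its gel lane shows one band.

If I collect that peak, I will be modeling the free domain. A whole shell might hold cargo through many weak charge contacts, though that is untested. My domain has to manage alone while salt screens it and the column dilutes it. I should therefore start at 5 mM NaCl, since merely doubling that could lose most of the complex.

I will dialyze both partners and equilibrate the column in 20 mM HEPES, 5 mM NaCl, pH 7.2. Cargo goes in at twofold molar excess for five minutes on ice. If it turns cloudy, I cannot inject it.

Spare cargo may never come off until a salt wash, and I can live with that. Only two co-eluting bands, checked against separate runs, will persuade me. The threshold is borrowed from one other pair, so I will also try 10 and 20 mM, then higher.

Could I be forcing an artificial association? Before booking beam time, I want native mass spectra in roughly 5 mM ammonium acetate to check composition without resin. Even then, my model will describe only a low-salt complex.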